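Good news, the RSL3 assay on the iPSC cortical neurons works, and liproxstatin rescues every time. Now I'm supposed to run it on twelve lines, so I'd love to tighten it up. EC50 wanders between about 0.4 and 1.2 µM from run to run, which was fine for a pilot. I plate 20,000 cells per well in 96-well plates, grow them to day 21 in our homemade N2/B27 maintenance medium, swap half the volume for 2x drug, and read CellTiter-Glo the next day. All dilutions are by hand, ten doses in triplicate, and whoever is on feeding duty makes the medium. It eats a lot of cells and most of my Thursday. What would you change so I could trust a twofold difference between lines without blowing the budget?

Standardize the medium first, since vitamin E, selenium and other antioxidants in N2/B27 strongly affect RSL3 sensitivity.

1. Reserve single supplement lots, have one person make the medium, and fix the last feed's timing.
2. Dose in antioxidant-free B27 after two gentle partial washes. Omit any β-mercaptoethanol from washes and drug dilutions too, since it can mask RSL3 killing. That effect varies between systems, so compare one line with and without it. Pilot the new medium for survival and dose range, as the EC50 will probably drop.
3. Use single-use RSL3 aliquots and a multichannel pipette from one master dilution plate.
4. Run eight twofold doses in duplicate, plus vehicle and liproxstatin controls, avoiding edge wells.
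5. Randomize lines across plates, with a reference line on each.

Put the saved cells toward at least three independent differentiations per line, and compare log EC50s with batch in the model. Run the reference three times first. If it still varies beyond about 1.5-fold, plan on more differentiations.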